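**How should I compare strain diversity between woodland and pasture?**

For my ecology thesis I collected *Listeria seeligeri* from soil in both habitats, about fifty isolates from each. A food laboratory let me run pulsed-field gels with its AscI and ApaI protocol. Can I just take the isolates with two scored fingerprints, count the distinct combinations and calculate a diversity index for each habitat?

**Best answer**

Look at who that selection leaves out. The protocol was designed for *L. monocytogenes*, and in its relative *L. innocua*, some clones fingerprint nicely with AscI yet consistently fail with ApaI. Dropping an abundant clone can make a habitat look much more diverse than it is. I don't know whether *L. seeligeri* does this, but you can find out.

Sort everything with a clear AscI fingerprint into types, then mark the ApaI failures. Do they follow particular types across gels, or just particular gels? The former suggests a strain trait.

Make fresh plugs for those isolates and try once more, including something ApaI reliably cuts. If that control digests and your plug cuts only with AscI, score the isolate as, for example, "AscI type 4, ApaI non-typeable" and count it in your index. Never give untested isolates that label.

Sequence a few from each habitat, because these groups might conceal several strains, and present AscI-only diversity alongside. If both enzymes work throughout, your original plan is fine.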